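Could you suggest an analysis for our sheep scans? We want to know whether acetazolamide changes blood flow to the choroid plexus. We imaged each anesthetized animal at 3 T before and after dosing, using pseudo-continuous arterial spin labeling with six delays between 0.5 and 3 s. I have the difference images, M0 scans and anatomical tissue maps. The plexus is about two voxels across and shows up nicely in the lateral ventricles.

Your plexus voxels contain plenty of cerebrospinal fluid (CSF), and the key decision is to give that fluid its own signal term. Standard partial volume correction allows signal only from gray matter (GM) and white matter (WM). Yet labeled water crosses into the ventricles, where a T1 of about 4.3 s preserves it, and the standard fit credits it to tissue. In people, expect inflation of around 30% in the plexus and 10% in cortex at ordinary timings. Your drug alters CSF secretion, so the error may not cancel between scans.

Start by moving the GM, WM and CSF fractions into perfusion space. Make sure your sheep segmentation calls the plexus GM. You can give it a separate column instead, provided CSF stays in.

Next, fit each voxel with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b), applied from arrival time ATT until ATT plus the label duration. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1. Subtract this arterial component.

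Then, for every delay, run least squares over a sliding 5×5 in-plane kernel:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

The p values are your fractions, and the m values are the unknown pure signals. Take mGM within a region covering the plexus and adjacent fluid, fit the kinetic model across delays, and compare flow before and after dosing.

Please resist reading mCSF as the drug's effect on blood–CSF exchange. It picks up arteries even after subtraction and is unstable where fluid is scarce. That question needs echo times around 1.3–1.8 s.

The accuracy benefit rests on simplified simulations, and human magnitudes may not transfer to sheep. Repeat the regression without CSF and plot the relative difference by delay and in 10% GM bins, dropping voxels above 30% WM. The reduction from including CSF should cluster around fluid spaces.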